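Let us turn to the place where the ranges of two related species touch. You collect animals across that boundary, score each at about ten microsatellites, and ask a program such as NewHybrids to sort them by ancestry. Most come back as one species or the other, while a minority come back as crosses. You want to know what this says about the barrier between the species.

The barrier could still be complete. With so few markers, chance matches in allele length can make about one pure animal in ten look hybrid, enough to invent an entire hybrid zone. That figure is thinly supported, so calibrate your own panel. Simulate purebreds from reference populations, classify them exactly as before, and multiply the proportion mislabeled by your sample size. Doubt that the hybrids exist until your count clearly beats that expectation and the same animals are flagged in Structure and in reanalyzed subsets. Then seek confirmation from genome-wide SNPs.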